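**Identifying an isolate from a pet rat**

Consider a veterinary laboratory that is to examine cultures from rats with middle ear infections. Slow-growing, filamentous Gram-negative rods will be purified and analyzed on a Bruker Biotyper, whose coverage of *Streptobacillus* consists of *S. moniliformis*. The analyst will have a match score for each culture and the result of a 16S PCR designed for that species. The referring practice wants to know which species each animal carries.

Report a high-scoring culture as "*Streptobacillus* sp." until 16S sequencing and a three-gene tree confirm its name. True *S. moniliformis* is identified correctly, but a sister species can also score 2.0 or above. PCRs described as species-specific can amplify both near and more distant relatives, so a band does not secure the identification. Nor does a low score rule out the genus.

Begin by sequencing approximately 1,480 bases of the 16S gene and comparing them with type strains. Members of the species share 99.8–100% identity, and sister lineages roughly 98–98.6%. With so narrow a gap, the familiar cutoffs of 97% and 98% can combine separate species.

Next, concatenate *groEL*, *recA* and *gyrB*. Construct a maximum-likelihood tree with 100 bootstrap replicates, including type strains and confirmed isolates. This resolves relatives that scoring and PCR confuse. Where placement remains doubtful, determine genome-wide average nucleotide identity with the type strain, using each genome in turn as the query. The species limit is 95–96%.

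The false match is established for one sister lineage and library version DB 5627. How often it occurs, and whether newer libraries share it, remain unsettled. Findings also vary between laboratories, so check locally by sequencing 16S from several cultures scoring at least 2.0, together with a confirmed control. If all match the type strain at 99.8% or better, accept those identifications, bearing in mind that this does not demonstrate rejection of sister species. If one branches apart while the control matches, keep it at genus level and proceed to the tree or genome comparison.

Slight spectral differences allow a dendrogram to flag outliers, and confirmed spectra can be added to the library. Neither measure is proven dependable, and both need validation on independent isolates. Send the practice the genus promptly, and add *S. moniliformis* only for cultures that sequencing places within that species.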